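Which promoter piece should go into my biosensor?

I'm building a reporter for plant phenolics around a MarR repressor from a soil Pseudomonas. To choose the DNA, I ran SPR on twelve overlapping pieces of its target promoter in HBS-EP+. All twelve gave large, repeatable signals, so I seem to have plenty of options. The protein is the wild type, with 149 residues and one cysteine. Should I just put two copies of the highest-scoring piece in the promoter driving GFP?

SPR signals arise from mass collecting on the chip, so a large protein assembly can give a high score on DNA that lacks an operator. Your buffer has no reductant, and one cysteine per monomer is enough to link neighboring dimers. Your winning piece might therefore give no repression at all.

Before cloning, pre-reduce the protein and repeat the screen with fresh 1 mM DTT in both running and dilution buffers. Hold everything else constant, since dilution, salt or competitor could lower the signals without revealing their cause.

Score late, reference-subtracted responses as a percentage of Rmax, where Rmax = captured DNA response × (dimer mass/probe mass) × 0.78. Scores far above 100% suggest multimers or several sites.

If only a few pieces still bind, test them at 10, 100 and 1,000 nM alongside unrelated DNA, then truncate and align them. That site belongs in your reporter.

This masking is known from just one protein, so check yours on a nonreducing gel for larger species that DTT removes. If reduction changes nothing, investigate electrostatics, aggregation and surface binding.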